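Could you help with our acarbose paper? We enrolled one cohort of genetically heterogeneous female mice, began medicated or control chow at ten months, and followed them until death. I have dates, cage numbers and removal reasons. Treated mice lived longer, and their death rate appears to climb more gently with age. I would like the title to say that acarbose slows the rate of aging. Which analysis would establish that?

That title needs an independent cohort. The gentler climb may vanish on repetition even if the survival benefit holds, because fitted slope and baseline mortality offset each other. Some extra early deaths on acarbose would be enough to flatten the line, and even a tiny P value ignores variation between cohorts.

Build this paper around survival curves and the Cox hazard ratio, timing mice alive at ten months from that date. Fit h(t) = a·exp(bt) to each arm, and present a and the doubling time, ln(2)/b, with intervals as descriptions of these animals. Compare the fits against Kaplan–Meier curves, then see whether delayed entry or censoring the oldest mice moves them.

When the repeat finishes, fit it separately. Compare the treated-minus-control slopes using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and the log baseline effects likewise. Claim slower demographic aging only if a slope reduction of similar size recurs. Evidence on how often it fails to is thin.

Meanwhile, I would put "extends survival" in the title and state that the split needs replication.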